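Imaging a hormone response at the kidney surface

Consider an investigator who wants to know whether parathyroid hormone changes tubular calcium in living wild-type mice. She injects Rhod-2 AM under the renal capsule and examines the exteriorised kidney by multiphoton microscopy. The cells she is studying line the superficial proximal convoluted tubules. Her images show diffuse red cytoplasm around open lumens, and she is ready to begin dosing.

The loading route must suit the segment. Subcapsular injection fails when the target is the cortical collecting duct, which remains almost unstained even in the presence of an anion transport inhibitor. Such work calls for micropuncture of a distal tubule or the nearby interstitium. Here the targets are proximal cells, which take up dye from beneath the capsule, and their own cytoplasm is visibly labelled. The investigator should proceed with her preparation. Micropuncture would add difficulty and a risk of injury without solving any problem.

After allowing about 30 minutes for de-esterification, she outlines healthy cells, omitting any with punctate mitochondrial staining, and checks that fluorescence is stable for the intended duration. She then records a baseline and a response period of the same length. For each cell, she subtracts background and divides by resting fluorescence to obtain F/F₀.

Changes are averaged within each mouse and compared with those in animals given vehicle. A final positive control confirms that the indicator can report a rise. The traces can then be interpreted in the ordinary way.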